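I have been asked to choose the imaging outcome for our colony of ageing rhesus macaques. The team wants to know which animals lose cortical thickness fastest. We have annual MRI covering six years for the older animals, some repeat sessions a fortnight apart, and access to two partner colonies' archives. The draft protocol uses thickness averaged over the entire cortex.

I shouldn't assume the average wins. In healthy adult humans, averaging shrinks real differences in thinning about as much as error, leaving reliability near or slightly above a typical region's. Macaques may differ, so I need both quantities for every measure.

I'll take S, the variance of individual slopes in percent per year, from the six-year series. E is half the variance of the fortnight percentage differences. Then I'll rank by S/E and repeat with the partner archives, because one dataset's ordering often fails in another.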